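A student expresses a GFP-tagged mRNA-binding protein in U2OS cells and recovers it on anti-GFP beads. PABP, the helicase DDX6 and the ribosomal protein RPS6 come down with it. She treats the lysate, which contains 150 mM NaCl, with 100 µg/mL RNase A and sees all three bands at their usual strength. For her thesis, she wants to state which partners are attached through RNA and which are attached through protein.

**Question 1. Can she conclude that all three are independent of RNA?**

She cannot. Some messenger ribonucleoprotein particles withstand even this dose at 150 mM NaCl, apparently because their RNA is buried. An uncut RNA bridge gives the same band as a protein contact. She needs to loosen the particles with salt while the enzyme is working.

**Question 2. What experiment should she run?**

She should lyse cells in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors, pre-clear, and dispense six 900 µL portions. Pairs receive 3, 63 or 93 µL of 5 M NaCl, giving 150, 450 or 600 mM in a final 1 mL. One tube per pair gets RNase A to 100 µg/mL. Its twin gets buffer and reveals what salt does alone.

All tubes are incubated together. Thirty minutes at 25 °C is an untested starting point, to be adjusted by measuring leftover RNA because salt affects the enzyme too. She then immunoprecipitates, washes identically and blots for bait and partners. For about four independent experiments, she calculates at each concentration:

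Retention = (partner/bait with RNase) ÷ (partner/bait without RNase).

**Question 3. How should she read the values?**

She should favor the highest salt at which the untreated twin keeps the partner. Retention that starts near one and falls at high salt indicates a protected RNA bridge. Release at every concentration would indicate an accessible one. Loss without enzyme is uninformative and calls for intermediate salt.

Retention throughout suggests a protein-mediated link, particularly if another partner leaves in that tube, but does not prove direct contact. Persistent PABP needs checking with RNase I, since RNase A cuts poly(A) poorly. Evidence for shielding is narrow, so she can cross-check on sucrose gradients after low-salt and high-salt digestion, where freed bait should shift to lighter fractions.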